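Turning something down can leave enough of it to matter. Consider LDN-193189, a receptor inhibitor. A dose that silences the signalling proteins SMAD1/5 after one growth factor, BMP, only weakens their response to another, TGF-β, possibly because the inhibited receptor still presents them to a neighbour. Success in one test didn't certify a zero in the next.

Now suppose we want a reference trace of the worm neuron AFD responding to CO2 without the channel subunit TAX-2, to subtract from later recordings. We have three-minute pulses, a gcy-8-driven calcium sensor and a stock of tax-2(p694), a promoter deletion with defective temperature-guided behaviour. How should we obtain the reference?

Here again, failure in one assay invites us to assume absence in another, although whatever survives would inflate the baseline. The promoter deletion is our inhibitor, behaviour our BMP test, and calcium our TGF-β test. Subtract that trace, and we could erase signal that needs TAX-2.

The analogy only raises the suspicion. As it happens, AFD's late calcium rise is enhanced in p694 and absent in the null, tax-2(ot25), and nobody knows why. So take your reference from the null, imaging p694 and wild type alongside. Score the opening dip, the late rise and the spike on CO2 removal separately, since neither allele removes everything. The null also weakens the gcy-8 promoter, so lengthen its exposures and record wild-type controls at those same settings.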